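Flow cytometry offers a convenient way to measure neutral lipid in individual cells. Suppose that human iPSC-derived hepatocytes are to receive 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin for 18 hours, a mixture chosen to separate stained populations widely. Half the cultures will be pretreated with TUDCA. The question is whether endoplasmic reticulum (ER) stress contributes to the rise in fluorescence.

Lower the palmitate first. In one iPSC-derived line, TUDCA reduces lipid at 0–50 µM palmitate but has no effect at 200 µM. Changing the detector cannot recover that lost response.

Give 500 µM TUDCA or vehicle, then 0 or 50 µM palmitate with the same oleate and thapsigargin. Expect one-third to one-half as much lipid signal. Match albumin, include carrier and thapsigargin-only cultures, and subtract each load's fatty-acid-only value to find thapsigargin's contribution. Assign that lipid to ER stress when an unrelated chaperone or pathway knockdown also reduces both lipid and stress markers.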